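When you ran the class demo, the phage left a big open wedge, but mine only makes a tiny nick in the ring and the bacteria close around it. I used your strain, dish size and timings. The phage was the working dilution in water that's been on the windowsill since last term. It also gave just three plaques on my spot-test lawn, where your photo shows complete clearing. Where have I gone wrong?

Your phage dilution has almost certainly lost most of its activity. Three plaques where there should be complete clearing means very few infectious particles remain, and months in plain water, sunlight and warmth would do that. With so little phage, too few cells get infected as the ring passes, so the rest close around the nick.

Ask for the refrigerated stock and make a fresh dilution in SM buffer, or LB for use that day. To confirm the cause, spot 5 µL of each step of a tenfold series on a fresh lawn, with the windowsill tube alongside. The stock should clear at the stronger concentrations and give countable plaques further down, which also gives you its titre.

Then repeat with the demo's dose and spacing. If you don't have the dose, try 5 µL at about 10⁸ to 10⁹ PFU/mL, placed about 1 cm from the bacteria, and include a buffer-only plate. You can set these up alongside the spot test to save a day. If the stock is weak too, use it undiluted or grow a fresh lysate from a plaque.

Keep the stock dark at 4 °C and make working dilutions on the day. Nothing you've described points to your plate technique.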